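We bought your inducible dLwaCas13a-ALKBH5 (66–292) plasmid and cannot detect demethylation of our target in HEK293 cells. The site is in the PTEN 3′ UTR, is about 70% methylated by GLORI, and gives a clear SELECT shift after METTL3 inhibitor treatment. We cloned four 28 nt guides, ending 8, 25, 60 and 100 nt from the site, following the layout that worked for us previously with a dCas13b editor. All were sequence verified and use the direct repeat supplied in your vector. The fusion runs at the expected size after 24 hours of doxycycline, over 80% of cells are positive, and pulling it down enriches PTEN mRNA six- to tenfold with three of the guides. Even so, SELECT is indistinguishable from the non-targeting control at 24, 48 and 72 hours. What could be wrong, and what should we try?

The likeliest problem is that none of your guides covers the site. Your expression, binding and SELECT controls are convincing, but dCas13b spacing doesn't transfer to this short-linker fusion. Although ALKBH5 prefers single-stranded RNA, this editor works best with the methylated adenosine inside the guide-paired region, and a gap of even a few nucleotides can abolish editing.

Call the adenosine position 0 and make the 28 nt spacer the reverse complement of −14 to +13, checking that it is unique. The best position and exact reach aren't settled, so compare one or two shifted windows that also cover the site. Run SELECT at 24 and 48 hours against non-targeting and the inactive H204A fusion with the same guide. Expect partial removal.

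If those fail, consider poor activity in cells. Check localisation by immunofluorescence, though both nuclear and cytoplasmic versions can edit. Sequence the catalytic domain too, as an inactive protein would pass all your checks.

This site may also be inaccessible or rapidly replaced by newly methylated transcripts. Run SELECT on the pulled-down RNA from active and catalytically dead fusions, since editing confined to bound molecules could be missed in total RNA.

The quickest way to separate these is to run the new guides alongside a site you successfully edited with dCas13b, using several Cas13a guides that cover it. If only that site responds, the problem is specific to PTEN. If neither does, suspect the construct and send us the results. Your dCas13b editor, or a full-length ALKBH5 fusion, is then the best fallback.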